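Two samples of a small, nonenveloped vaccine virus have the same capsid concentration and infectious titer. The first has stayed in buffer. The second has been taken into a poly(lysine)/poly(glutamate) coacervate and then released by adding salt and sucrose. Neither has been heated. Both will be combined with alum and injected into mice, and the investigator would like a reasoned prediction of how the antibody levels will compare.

Antibody responses depend on epitope exposure and adjuvant action, which infectivity does not measure. Equal titers therefore need not give equal IgG. Release leaves charged polypeptides beside the virus, where they may mask capsids or compete for alum. Either would reduce effective antigen presentation, so treat the polymers as a likely hindrance and predict:

R = geometric mean IgG titer (released) / geometric mean IgG titer (free) < 1.

Support is limited and the mechanism is unconfirmed. Estimate R and its confidence interval in a dose-matched pilot that also tests free virus in release solution.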